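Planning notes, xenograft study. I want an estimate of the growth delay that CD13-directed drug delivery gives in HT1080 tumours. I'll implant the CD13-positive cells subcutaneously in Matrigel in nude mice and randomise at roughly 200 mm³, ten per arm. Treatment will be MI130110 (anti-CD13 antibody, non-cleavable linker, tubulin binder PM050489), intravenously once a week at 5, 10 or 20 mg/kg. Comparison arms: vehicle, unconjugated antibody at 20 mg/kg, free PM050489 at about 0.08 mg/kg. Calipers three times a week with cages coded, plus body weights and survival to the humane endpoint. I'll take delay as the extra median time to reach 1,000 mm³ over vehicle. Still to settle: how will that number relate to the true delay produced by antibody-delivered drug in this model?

Let's sketch what else could slow these tumours besides drug carried in by the antibody. First, the payload could come off in the blood and act as free drug. At a rough two to four payloads per antibody, 20 mg/kg carries about 0.15 to 0.3 mg/kg of drug. To match even our 0.08 mg/kg free-drug arm, we would need a quarter to a half of that released in active form each week. With a non-cleavable linker, release mainly requires lysosomal digestion of the antibody, and the resulting charged product crosses membranes poorly. Release on that scale is unlikely, and the free-drug arm shows us what such exposure could achieve.

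Next, the antibody might slow growth by itself, through CD13 binding or by recruiting the NK cells and macrophages that nude mice retain. It would have to produce a sizeable share of the conjugate's delay to change our reading. We test that directly at the top dose, so any such contribution will be visible.

We could also get some uptake of intact conjugate independently of CD13, since IgG accumulates in leaky tumours. But these cells display an internalising target, and receptor-mediated entry should be far more efficient than incidental uptake. A non-binding conjugate would quantify that share, which is most relevant at 20 mg/kg, but we have little reason to expect it to dominate.

So we should expect the extra median time to 1,000 mm³ to be a fair estimate of the true delay from antibody-delivered drug at each dose, with no substantial built-in bias. We read it alongside the antibody and free-drug arms, and if antibody alone does delay growth, the top-dose conjugate's margin over that arm gives the payload's added benefit. If too few tumours in an arm reach 1,000 mm³ to define a median, we report that delay as a lower bound.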